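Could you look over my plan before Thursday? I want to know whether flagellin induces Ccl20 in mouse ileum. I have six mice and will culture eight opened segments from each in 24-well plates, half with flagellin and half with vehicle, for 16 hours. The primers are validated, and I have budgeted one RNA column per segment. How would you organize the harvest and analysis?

Ileum cultured overnight sheds villi into the medium, and those villi may hold all the induction you can detect. Extracting only the segment could give you a false negative with normal reference genes, so budget two columns per well.

1. At dissection, sort segments into those with and without a Peyer's patch. Assign flagellin and vehicle within each type and mouse, since villi from patch-bearing segments may respond more.
2. Harvest on ice. Rinse each segment gently in cold PBS, collect its medium with a wide-bore tip, and rinse the well. Combine these liquids.
3. Spin at about 500 × g for five minutes at 4 °C and lyse the pellet at once. These settings are unvalidated, so check a pilot pellet for villi under the microscope.
4. Homogenize the segment in its own tube, because combining it with the pellet would dilute a villus response.
5. For each fraction and segment type, subtract the reference Cq from the Ccl20 Cq to get ΔCq. Fold change is 2^−(treated ΔCq − control ΔCq), and your six mice are the replicates.

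Assay both fractions, since the site of the response varies with the stimulus.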